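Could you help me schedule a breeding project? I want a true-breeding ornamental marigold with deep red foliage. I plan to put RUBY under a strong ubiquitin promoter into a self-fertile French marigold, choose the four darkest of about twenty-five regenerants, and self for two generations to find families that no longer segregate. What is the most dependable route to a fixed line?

Most breeders would start by selfing the darkest four, but that stakes everything on their fertility. In lettuce, uniformly deep red RUBY primary transformants can thrive yet give almost no selfed seed, possibly through the expense of making pigment. Marigold need not follow suit, so find out before you cull.

Keep patchy and lighter events, record survival by color, and have untransformed marigolds flowering alongside. On a few dark and a few green plants, tag about ten early heads each for selfing and ten for wild-type pollen. Count filled seeds per head when ripe, and base family sizes on those counts.

Make the dark plants the mothers, since that is the direction that works in lettuce. Transgenic offspring of a cross will be hemizygous, so allow an extra generation. Self them, then progeny-test their offspring for families that stay uniformly red, checking survival and seed set each time.

As a seed-propagated variety must seed well, build a weaker-promoter version to try too. Keep all twenty-five events until the first counts are in, and choose your four then.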